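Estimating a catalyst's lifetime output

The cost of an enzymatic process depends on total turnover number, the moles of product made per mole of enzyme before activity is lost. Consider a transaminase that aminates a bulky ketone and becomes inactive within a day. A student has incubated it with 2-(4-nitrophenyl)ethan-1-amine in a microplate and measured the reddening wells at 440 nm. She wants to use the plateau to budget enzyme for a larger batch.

A turnover number requires a true concentration, which an opaque suspension of red precipitate cannot reliably supply. She should repeat the incubation with the plate shaken upside down on clear adhesive film, whose wetted surface gathers the solid into a transparent deposit. Each measurement is made upright through that same film. Fresh seals would remove earlier color and understate the catalyst's output. Matching pyruvate standards, run to completion, convert absorbance into product up to 1.0 mM. Provided the plateau reflects inactivation rather than substrate exhaustion, dividing its concentration by the molar enzyme concentration gives total turnover number.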